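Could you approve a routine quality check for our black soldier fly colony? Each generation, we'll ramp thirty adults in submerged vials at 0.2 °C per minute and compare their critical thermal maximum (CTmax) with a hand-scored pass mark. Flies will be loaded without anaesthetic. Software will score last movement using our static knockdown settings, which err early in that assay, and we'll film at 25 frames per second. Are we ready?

Lingering anaesthesia is what people usually query, and your loading avoids it. My concern is that you know your detector's error in one setting and will rely on it in another. When timing the end of anything, the net error is a contest between real events missed and false ones accepted, so even its sign may change with the setting.

Lost twitches would make your check strict, but a bubble five minutes after coma awards a fly an extra degree. You could pass a declining colony while believing the test conservative.

The very settings that score static knockdown early can overestimate CTmax on a ramp, probably because artifacts in warming water outweigh the missed twitches. That is known from only one rig, and there is no standard correction, so establish your ramp's bias before passing any generation. Record dead flies from the starting temperature to the final one and derive the threshold from that. Plot live activity against temperature, and view any endpoint lying well beyond the collapse. Finally, hand-score a subset of each run, and use the pass mark only once you know the automated minus manual difference.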